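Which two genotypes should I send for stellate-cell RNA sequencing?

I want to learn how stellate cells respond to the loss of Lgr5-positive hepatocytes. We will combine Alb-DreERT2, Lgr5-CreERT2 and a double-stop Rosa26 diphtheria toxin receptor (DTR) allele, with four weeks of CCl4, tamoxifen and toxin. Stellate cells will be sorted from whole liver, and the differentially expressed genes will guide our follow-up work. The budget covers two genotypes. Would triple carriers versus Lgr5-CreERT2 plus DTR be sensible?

I'd pair the triple carriers with Alb-DreERT2 plus DTR littermates, giving both groups CCl4, tamoxifen and toxin.

In the p16 version of this system, that regimen leaves very mild fibrosis in zones 1 and 2 of mice carrying the Alb driver and DTR, whether Cre is present or absent. Since it doesn't need the subset driver, switching to Lgr5 is unlikely to remove it. Your proposed control lacks Dre and would miss it. Stellate cells are the main collagen producers here, so background activation could enter your gene list as a response to ablation, and sorting from whole liver discards the location that would alert you. A control sharing the background will probably filter out more of those genes.

Before paying for libraries, run a few Dre plus DTR mice on your schedule, half with toxin and half with vehicle, alongside toxin-treated mice without Dre. Read Sirius red blind, zone by zone. Save a fixed piece from each sequenced liver for the same scoring, and submit triple carriers and treated Dre plus DTR littermates.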